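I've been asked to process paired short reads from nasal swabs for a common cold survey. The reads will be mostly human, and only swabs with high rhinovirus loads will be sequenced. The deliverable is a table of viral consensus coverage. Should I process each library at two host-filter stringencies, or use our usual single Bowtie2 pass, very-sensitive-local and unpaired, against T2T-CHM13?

Too little virus would be the obvious concern, but selecting high-load swabs deals with that.

What catches my eye is aggressive removal of background before a measurement. That can transform a result built from many borderline detections, each of which needs only a nudge to vanish. With these very settings, nasal bacterial richness in Sylph can fall by about two-thirds, probably through lost bacterial reads, the removal of false calls, or both. If I were counting species, I'd have to measure the filter's effect on real samples.

But my table contains no species counts. It records how much of an abundant virus's genome is covered. These settings typically discard very few viral reads, and viral consensus coverage is essentially unaffected by the choice of filter. I'll run the usual single sensitive pass, keep pairs in which both mates survive, and calculate coverage from those.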